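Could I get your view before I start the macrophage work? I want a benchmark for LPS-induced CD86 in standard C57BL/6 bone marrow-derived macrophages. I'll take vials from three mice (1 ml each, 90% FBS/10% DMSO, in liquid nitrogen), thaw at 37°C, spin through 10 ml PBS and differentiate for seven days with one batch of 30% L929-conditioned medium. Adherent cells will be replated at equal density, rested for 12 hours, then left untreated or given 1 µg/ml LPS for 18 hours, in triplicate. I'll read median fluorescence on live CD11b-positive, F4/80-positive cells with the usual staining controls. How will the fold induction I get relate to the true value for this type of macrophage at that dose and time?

Following the cells from the vial, the first question is whether freezing in DMSO leaves a lasting mark. Your wash dilutes it to about 1%, and resuspending the pellet takes it to roughly 0.01%. Freezing kills mainly mature granulocytes and some progenitors, but the survivors divide repeatedly over seven days, and debris leaves with the nonadherent fraction. Equal replating removes differences in yield. To distort CD86 induction, an effect would have to survive all that growth and differentiation, which is unlikely.

At the other end, CD86 becomes a fluorescence reading that includes macrophage autofluorescence. This can compress the ratio when basal staining is dim, but your staining controls cover it, provided you subtract the matching background for untreated and LPS-treated cells separately.

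Your fold induction should therefore be a fair estimate of the true value for L929-derived C57BL/6 macrophages given 1 µg/ml LPS for 18 hours, and should match fresh marrow within ordinary experimental variation. Calculate it for each mouse and report the three values with the underlying medians. No correction for freezing is needed.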